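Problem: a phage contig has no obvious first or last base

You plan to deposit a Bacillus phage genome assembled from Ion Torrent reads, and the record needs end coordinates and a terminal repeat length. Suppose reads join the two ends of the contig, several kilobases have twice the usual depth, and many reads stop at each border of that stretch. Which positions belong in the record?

This pattern forms when the two copies of a long direct terminal repeat collapse into one during assembly. The repeat is real, but its borders are approximate. In Ion Torrent libraries of these phages, a read-edge peak can sit about 75 bp inside the true end, so the calculated repeat is too short. A peak can be misplaced even when it is dominant, matches the coverage step and recurs across isolates.

To fix the coordinates, use run-off Sanger sequencing, which bypasses the library. Take the strongest 5′ and 3′ read edges as candidates. For each, design a primer inside the repeat, 150–250 bp away and facing outward, and sequence directly from virion DNA. Look for the point where the signal roughly halves and Taq adds an untemplated A. The base before that A is the terminus. If neither feature appears, walk further with another primer or list that end as unresolved.

Because one accurate end does not vouch for the other, sequence both, and enter the coordinates and repeat length obtained from the two traces.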